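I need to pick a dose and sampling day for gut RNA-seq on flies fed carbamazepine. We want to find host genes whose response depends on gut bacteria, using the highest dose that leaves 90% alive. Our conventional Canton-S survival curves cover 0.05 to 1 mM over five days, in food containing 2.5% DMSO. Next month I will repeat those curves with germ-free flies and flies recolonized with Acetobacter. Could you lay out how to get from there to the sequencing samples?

Lower the DMSO to 0.25% or less before running those curves. At 2.5%, the solvent alone can kill germ-free adults within days while conventional flies tolerate it. You could select the wrong dose, then sequence a response to solvent injury. A solvent-free control would expose the deaths, but could not recover the curve you need.

1. Recalculate the stocks as final dose divided by solvent volume fraction. For 1 mM at 0.25%, you need 400 mM, added at 250 µL per 100 mL of food.

2. Check that the strongest stock dissolves completely before filter sterilizing it. If it does not, lower the top dose, disperse the drug directly in food, or validate another vehicle. Use more DMSO only after testing that amount in germ-free flies.

3. Pilot vehicle against solvent-free food in germ-free flies, on your diet, for all five days. Score the sexes separately throughout, since lethal doses can differ about twofold in either direction.

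4. Run every dose and microbial condition at the same lowered level. This includes repeating your conventional curves.

5. Give all three conditions their own vehicle and solvent-free controls. Restoring bacteria does not guarantee tolerance, and recolonized flies can fare worse than germ-free ones.

6. Read those controls first. If vehicle survival falls below solvent-free survival in any condition, reduce the DMSO and repeat.

7. Measure drug effects against each condition's own vehicle, then compare across conditions. Choose a dose and day that meet your 90% criterion in all three, and collect RNA from treated and matching vehicle flies.

Do not skip the pilot. The evidence for this sensitivity comes from one strain and gives no mechanism or exact threshold, so 0.25% still needs verifying in your flies.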